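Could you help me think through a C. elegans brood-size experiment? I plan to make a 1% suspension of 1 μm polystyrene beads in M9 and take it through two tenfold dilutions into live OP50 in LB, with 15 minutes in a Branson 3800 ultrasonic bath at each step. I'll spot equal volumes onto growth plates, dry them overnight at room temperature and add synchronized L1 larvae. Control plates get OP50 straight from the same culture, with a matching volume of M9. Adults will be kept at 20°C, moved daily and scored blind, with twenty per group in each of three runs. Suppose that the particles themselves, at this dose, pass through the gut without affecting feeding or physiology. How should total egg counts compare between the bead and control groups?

An ultrasonic cleaning bath spreads modest power through several litres of water, and only part of that reaches the inside of a tube. This is enough to loosen bead clumps, but it is an inefficient way to break E. coli. Deliberate lysis usually takes a probe delivering far more power per millilitre directly into the sample.

Since only your bead mixture goes into the bath, it is worth asking whether those worms would get poorer food. For that to change brood size, sonication would have to kill enough OP50 to leave a thin or largely dead lawn. In your final mixture, about nine tenths of the bacteria will have had one 15-minute treatment and the rest two, and most should survive in a bath near room temperature. They then go onto growth plates in LB and multiply overnight, and they keep growing during the two days or so before the larvae mature. Even a loss of half the cells would be made up in one doubling. Both groups should therefore have plenty of live food, and I would not expect this difference in handling to show up in the egg counts.

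The two dilutions leave 0.01% beads and about 1% M9 in the spotted mixture, and your control already matches the M9.

**If the particles themselves are inert, total egg counts should be essentially the same in the two groups.** For wild-type N2 hermaphrodites at 20°C, expect roughly 250 to 300 per worm, mostly laid in the first three days of adulthood. Individuals will commonly differ by a few dozen eggs, so with twenty per group, the means within a run may differ by roughly ten through chance alone, with no systematic advantage for either group. You can run the experiment as planned.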